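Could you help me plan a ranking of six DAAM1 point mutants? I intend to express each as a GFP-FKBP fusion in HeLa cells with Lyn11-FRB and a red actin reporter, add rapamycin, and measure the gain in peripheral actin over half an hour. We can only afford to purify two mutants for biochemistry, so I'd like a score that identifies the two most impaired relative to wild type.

Change the treatment before choosing a score. In this system, intact actin keeps even wild-type DAAM1 largely away from the anchor after half an hour of rapamycin. Every construct could look impaired, and any differences might reflect delivery instead of assembly.

Give all seven constructs 1 µM rapamycin together with 500 nM latrunculin A. Image frequently, and wash once GFP is enriched at the membrane and actin has shrunk to small foci, usually at 15–20 minutes. The foci persist for only about five minutes. Use latrunculin-free medium with 1 µM rapamycin for the wash, and start recording regrowth straight away. Put each construct through the same procedure without rapamycin as well.

At a common time after washout, calculate the ratio of peripheral to central actin and subtract the ratio in that construct's control. Divide this difference by the wild-type difference to get your score. Compare cells with similar membrane GFP, so that poor delivery cannot pass for poor activity. Purify the two mutants that reach the membrane well and score lowest.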